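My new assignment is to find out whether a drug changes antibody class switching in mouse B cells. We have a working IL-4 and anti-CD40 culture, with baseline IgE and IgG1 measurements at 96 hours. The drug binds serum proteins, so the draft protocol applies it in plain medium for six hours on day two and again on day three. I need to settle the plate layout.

What else leaves when I take the serum away? Keeping IL-4, anti-CD40 and 2-mercaptoethanol still leaves the cells short of glucocorticoids. Those promote IgE switching, apparently by strengthening CD40 signaling, so even my vehicle wells would have depressed IgE alongside healthy-looking IgG1.

The essential change is to put dexamethasone in both treatment windows. I will start at 100 ng/mL, roughly 255 nM, then wash the cells back into serum medium.

That dose is only a starting point. Each mouse will supply wells with constant serum (A), plain windows (B), and windows with graded dexamethasone (D), all washed alike and matched for solvent. Using intracellular IgE percentages after stripping surface-bound antibody, I will pick the dose where (D − B)/(A − B) approaches one. I will watch IgG1 too, since dexamethasone can nudge it upward.

Drug and vehicle wells will then share that dose. To check my reasoning, I will pulse spare wells with nontoxic mifepristone in complete medium. Blocking the glucocorticoid receptor should reduce IgE and spare IgG1.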